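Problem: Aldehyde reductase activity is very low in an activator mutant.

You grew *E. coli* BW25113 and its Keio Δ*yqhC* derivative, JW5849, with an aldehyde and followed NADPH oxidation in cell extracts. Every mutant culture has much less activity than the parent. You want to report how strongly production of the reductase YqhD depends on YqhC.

Cause: JW5849 also lacks the start of the neighboring *yqhD* gene. Its activity would be low even if YqhC contributed nothing, so it cannot show dependence.

Remedy: Report this result as a combined disruption. Before interpreting any library knockout, locate its construction primers' homology arms in the parent genome, because everything between them was replaced. If that interval reaches the target or its promoter, as it does here, rebuild the strain. Delete only an internal part of *yqhC*, spare the intergenic region, sequence both junctions, and repeat the assay.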